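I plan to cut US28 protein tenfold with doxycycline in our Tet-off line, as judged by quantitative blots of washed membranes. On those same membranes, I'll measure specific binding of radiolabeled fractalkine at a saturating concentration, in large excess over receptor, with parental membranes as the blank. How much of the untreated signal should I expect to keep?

Nonspecific sticking of the chemokine would be most people's concern, but your blank accounts for it. Predicting a signal from a protein level is riskier when something between them can max out, because a remnant then gives a nearly full response. That is how a badly impaired bacterial kinase can still control its reporter gene normally. It probably also explains why US28 keeps about half its inositol phosphate signal after a tenfold reduction.

The effect needs a limiting step downstream, and your measurement has none. With ligand saturating and in excess, you are counting binding sites, and the surviving receptors cannot bind extra to cover for the missing ones. Expect roughly a tenth of the specific binding. Subtract the blank, normalize to membrane protein, and proceed as planned.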